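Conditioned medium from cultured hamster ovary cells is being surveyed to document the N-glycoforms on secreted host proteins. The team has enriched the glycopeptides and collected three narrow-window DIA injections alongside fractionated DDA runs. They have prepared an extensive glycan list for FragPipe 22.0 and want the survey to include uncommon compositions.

Cells assemble glycans sugar by sugar, creating more compositions than UniMod names. Call the compositions identified by DDA D, and those in the builder's UniMod table U. The default glyco-N-DIA library holds at most their intersection, D ∩ U. Fractionation and extensive glycan lists enlarge D while U stays fixed, so they cannot close the gap. Losses can approach half of all identifications.

The instrument, meanwhile, fragments everything within its range. A narrow window usually captures one dominant glycopeptide, whose mass and charge are recorded in MS1. Compositions outside U consequently remain discoverable.

To reach them, load the DIA files and glycan list into Byonic and compute precursors from MS1. Allow two per scan, with tolerances of 10 ppm for precursors and 20 ppm for fragments. Keep recurring hits after filtering each injection to a 1% false discovery rate. Anticipate roughly fourfold fewer matches through DIA-Umpire, and near failure from MSFragger's DDA treatment.

These sizes may not transfer from plasma. Compare D with the exported library, and validate uncommon compositions using Y ions and isotope patterns.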